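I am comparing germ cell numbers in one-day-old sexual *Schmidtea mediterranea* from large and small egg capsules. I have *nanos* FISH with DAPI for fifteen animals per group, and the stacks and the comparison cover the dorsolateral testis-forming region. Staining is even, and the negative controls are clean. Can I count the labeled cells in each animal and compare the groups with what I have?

Yes, you can. Hatchling *nanos* counts become misleading in the ventral area beside the brain, where many labeled cells lack *piwi-1* and are probably somatic. Your counts are dorsolateral, where essentially every *nanos* cell also expresses *piwi-1*, so a second probe should leave the answer unchanged.

Code the files to hide capsule size, apply the same anatomical boundaries throughout, and step through each stack, counting each nucleus surrounded by *nanos* once. Compare the per-animal totals, allowing for siblings that shared a capsule, and report them as male germ cell numbers.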